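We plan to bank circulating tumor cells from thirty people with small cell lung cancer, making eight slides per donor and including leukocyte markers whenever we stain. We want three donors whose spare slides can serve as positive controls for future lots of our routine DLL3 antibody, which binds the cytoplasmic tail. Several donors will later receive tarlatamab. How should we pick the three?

Mistaking white cells for tumor cells is the usual concern, but your leukocyte markers cover that.

What made me pause is that a reagent recognizing one small site will meet material that varies from person to person. Any version of the target lacking that site goes unseen, which misleads whenever the signal is taken for the total. A sensitive metal stain can likewise leave metal-containing brain tissue blank, probably because it develops only certain chemical forms.

For DLL3, altered splicing can apparently prevent staining of the tail while sparing the extracellular site that tarlatamab binds. Some of your donors could therefore stain negative and still carry the drug's target. But you are choosing controls for the tail antibody itself. Cells that it cannot stain are useless for that job, whatever the reason, so passing over them is correct.

Screen in the ordinary way. Stain one slide per donor with your current lot, set background with healthy donor blood, and keep the three donors with the most plentiful, clearly positive cells. You need no second antibody or sequencing.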